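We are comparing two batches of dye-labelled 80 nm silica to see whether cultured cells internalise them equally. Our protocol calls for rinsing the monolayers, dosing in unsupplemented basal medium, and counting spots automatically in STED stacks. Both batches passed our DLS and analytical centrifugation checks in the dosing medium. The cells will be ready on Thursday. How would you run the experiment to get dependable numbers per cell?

Change the dosing medium first. Make each suspension just before use in medium with 10% fetal bovine serum, at roughly 9 × 10¹⁰ particles/mL. Even batches that pass both checks can build micrometre-scale agglomerates on membranes when protein is absent. These overload STED photodiodes and leave your software no intensity dips to split, so you could end up with no counts.

Make images of exposed cells your acceptance test for each batch. Require distinct spots without large surface deposits, lowering both doses if necessary. Your comparison will then apply to serum-containing conditions.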